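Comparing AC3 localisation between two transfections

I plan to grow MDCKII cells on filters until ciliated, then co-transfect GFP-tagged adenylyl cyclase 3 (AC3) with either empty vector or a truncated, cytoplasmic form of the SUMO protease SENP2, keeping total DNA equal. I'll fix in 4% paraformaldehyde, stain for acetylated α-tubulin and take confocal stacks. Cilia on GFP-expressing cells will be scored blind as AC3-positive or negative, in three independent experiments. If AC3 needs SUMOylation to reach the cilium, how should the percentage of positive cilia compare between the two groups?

I'm picturing what happens after the plasmids enter a cell that already has a cilium. Truncated SENP2 stays in the cytoplasm, where it can reach the cytoplasmic parts of AC3 and remove SUMO. If that modification is required for entry, newly made GFP-AC3 should remain in internal membranes or the rest of the plasma membrane.

My first concern is timing, since a protease that blocks entry might not remove protein already inside the cilium. But I'm scoring only GFP-tagged AC3, and none exists before transfection. The small, soluble protease should accumulate at least as quickly as a large membrane protein can fold and traffic there. A little AC3 might get through early, but probably too little to hide the effect.

Next I wonder whether every green cell receives SENP2. Plasmids delivered together usually enter the same cells, so the exceptions should be a minority. They, and cells with little protease, would leave some positive cilia and soften the difference. Most green cells would have to escape deSUMOylation for it to disappear.

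Finally, SENP2 has other substrates and might affect the cilium itself. Here the cilia have already formed, and I'm identifying them by acetylated tubulin, so a cell that loses its cilium drops out of the count instead of being scored negative. Severe shortening could make GFP harder to see, but that would be evident in the same stacks. The broad specificity mainly limits interpretation, because a decrease alone would not prove that AC3 is the relevant SUMO substrate.

So, if AC3 needs SUMOylation to reach the cilium, I expect a clearly lower percentage of AC3-positive cilia with SENP2 than with empty vector. Most control cilia on green cells should be positive, while many SENP2 cells should show a tubulin-stained cilium lacking GFP, although the percentage need not fall to zero.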